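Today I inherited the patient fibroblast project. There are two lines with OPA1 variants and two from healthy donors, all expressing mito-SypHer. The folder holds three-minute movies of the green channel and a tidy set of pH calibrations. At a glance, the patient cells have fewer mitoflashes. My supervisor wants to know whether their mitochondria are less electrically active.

The natural first move is to tally flashes and compare donors. But that tally only includes depolarizations that raised matrix pH. A full OPA1 knockout can look nearly silent while depolarizing at its usual pace, so my patient lines might be hiding events too. Calibration cannot recover them.

I need new movies with both signals in every cell. I'll start at 20 nM TMRM and 37°C, exciting at 488 and 561 nm concurrently, at least once a second. I'll pick out sharp, reversible TMRM dips without looking at green, counting each synchronous region once. Only then will I check SypHer for steady focus and a rise above noise beginning within a frame.

Each cell gets two numbers: dips per minute and the share of dips that flash. With no dips, the share is undefined. The rate answers my supervisor, and the share tells me about the pH response. I want 60–200 dips per line from at least three experiments.

The literature isn't unanimous, so I'll first test whether healthy donor cells flash on about nine dips in ten.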